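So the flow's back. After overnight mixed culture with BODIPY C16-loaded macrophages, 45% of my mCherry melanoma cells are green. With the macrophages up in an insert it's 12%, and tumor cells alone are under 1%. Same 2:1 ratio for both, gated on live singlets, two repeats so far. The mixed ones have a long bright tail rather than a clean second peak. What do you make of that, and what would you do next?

It looks like real transfer, but I wouldn't call it contact dependent yet. Contact or proximity may enhance it, or the insert, if it's 0.4 µm, may hold back large vesicles or released droplets. The bright tail could be uneven uptake, or it could be melanoma cells with macrophages or their fragments attached, which singlet gates can miss. Macrophages that have eaten mCherry material can also land in your tumor gate. The 12% suggests a diffusible route, including possible dye carryover.

I'd do the following, in order.

1. Backgate the tail in your existing files. High scatter or pulse width suggests conjugates, while dim mCherry suggests macrophages with engulfed material. Compare median green intensity as well as percent positive, since a modest shift can move many cells across a gate.
2. Repeat with CD45 or CD11b in a far-red channel, using Fc block and 2 mM EDTA, and exclude positive events. Include a control where loaded macrophages and tumor cells are mixed only at harvest. If the tail disappears with gating or appears in that control, much of it is artifact.
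3. Sort and image the tail, or image the co-culture directly. Green droplets inside melanoma cells, confirmed with a far-red neutral lipid stain, are what you want to see. Use BODIPY-loaded single-color controls, since concentrated dye can emit red and mimic mCherry.
4. Check carryover by washing the macrophages with 0.5% fatty acid-free BSA, resting them for an hour, and putting the final wash on tumor cells. Run fresh 24 hour macrophage conditioned medium alongside to measure released label. Spin at 300 × g for five minutes, keep any floating lipid, confirm it's cell-free, and test it unfiltered and 0.4 µm filtered. More signal from unfiltered medium suggests large carriers, but filter albumin-bound dye alone to rule out adsorption.
5. If the difference holds, separate contact from distance. Inserts put the cells farther apart and can bind dye, so image whether tumor cells touching macrophages are brighter than near neighbors at 2, 6 and 16 hours. You can also grow the two populations on opposite faces of a 0.4 µm membrane, though that still restricts large carriers.

If macrophage-marker-negative tumor cells still show internal droplets and a clear advantage in mixed culture over both inserts and unfiltered medium on a third repeat, you have a solid result and can move on to mechanism.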